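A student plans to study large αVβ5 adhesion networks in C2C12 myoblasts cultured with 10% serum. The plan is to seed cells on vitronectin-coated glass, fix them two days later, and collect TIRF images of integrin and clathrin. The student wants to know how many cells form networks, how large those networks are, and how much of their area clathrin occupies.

A hasty analysis would conclude that these cells rarely form networks, and would mistake clathrin patches for whole adhesions.

**1. Why might networks be missing?**

Although vitronectin binds αVβ5, large networks take about ten days to develop on it. Fibrillar collagen I yields them within one to three days.

**2. How should the cells be plated?**

On ice, mix eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× bicarbonate/HEPES buffer, reaching pH 7.4. Spread it very thinly on cold coverslips and polymerize for 30 minutes at 37 °C in 5% CO₂. Seed onto the wet coating and fix after 48–72 hours. The speed advantage has not been rigorously quantified, so pilot both coatings at 24, 48 and 72 hours.

**3. How should networks be measured?**

Outline interconnected regions containing integrin and stonin1 but no paxillin. Integrin alone would include focal adhesions, while clathrin would miss most of each network. Then calculate coverage as clathrin-positive area inside the outline divided by total network area.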